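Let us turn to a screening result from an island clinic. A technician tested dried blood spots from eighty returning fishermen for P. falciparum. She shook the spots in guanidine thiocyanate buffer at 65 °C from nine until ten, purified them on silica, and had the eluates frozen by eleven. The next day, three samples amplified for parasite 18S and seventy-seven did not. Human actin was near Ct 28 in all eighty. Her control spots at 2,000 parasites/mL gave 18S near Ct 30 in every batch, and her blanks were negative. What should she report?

Data like these arise when a drop of blood dries on paper, trapping plenty of human DNA and, in an infected person, a little parasite DNA. Lysis releases both, silica captures them, and qPCR reports the cycle at which each signal crosses a threshold. A negative means that too little target reached the well to be detected.

There is a circumstance in which a page of negatives with good actin should worry you. When spots sit overnight in guanidine thiocyanate at 65 °C, scarce parasite DNA can drop below detection while the human signal gets better. So look at her clock. Lysis ran from nine until ten, and purification followed directly. What waited until the next day was purified DNA in a freezer. The long, hot incubation never took place, and we can read the plate in the ordinary way.

First, check the blanks. They are negative, so there is no sign of contamination. Second, check the weak parasite controls. They went through the whole extraction and came up about where we would expect, so each batch could recover a low-density infection. Third, check actin in each sample. It is present and consistent, which argues against a missed spot or gross inhibition. Fourth, inspect the three positive curves for a proper amplification shape, and apply the laboratory's usual cutoff and confirmation rule. Fifth, report those that pass as P. falciparum DNA detected, and the other seventy-seven as not detected, stating the assay's detection limit as you would for any test.

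If all three are confirmed, the proportion positive is three divided by eighty, or a little under four percent. She has no reason to extract the cards again or to adjust that figure for lost DNA. She should send the report and have the clinic follow up the three fishermen.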